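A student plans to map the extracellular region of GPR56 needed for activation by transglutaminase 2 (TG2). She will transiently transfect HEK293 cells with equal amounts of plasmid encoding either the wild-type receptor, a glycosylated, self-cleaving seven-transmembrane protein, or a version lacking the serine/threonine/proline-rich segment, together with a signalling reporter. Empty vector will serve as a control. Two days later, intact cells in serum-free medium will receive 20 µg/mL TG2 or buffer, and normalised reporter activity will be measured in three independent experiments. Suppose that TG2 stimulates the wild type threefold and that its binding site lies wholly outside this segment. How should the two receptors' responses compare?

An intact binding site predicts an equal response only if the two receptors reach the surface in similar amounts and in working order. Equal plasmid and reporter normalisation control for transfection, but neither establishes that. Removing this segment takes out potential glycosylation sites and sequence next to the GAIN domain, which must fold properly for self-cleavage. The deletion could readily cause ER retention or alter basal signalling. Since added TG2 reaches only surface receptors, this matters: as a rough illustration, halving the ligand-dependent signal over an unchanged background turns threefold into twofold. Effects of that size are quite plausible for an extracellular deletion.

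The TG2 preparation also does more than bind GPR56. It can crosslink proteins in calcium-containing medium and engage fibronectin and integrins, while its storage buffer may contain DTT or EDTA, which affect disulfides and adhesion. Matched buffer and TG2-treated empty-vector cells should reveal most such effects, so these worry me much less. Serum-free medium is shared by both arms and usefully lowers background.

I would not assume that both will give threefold. A weaker mutant response is the likelier departure, even with the binding site intact, and it could be misread as mapping the TG2 site to this segment. Its size needs measuring. She should quantify surface receptor on unpermeabilised cells, check cleavage by immunoblot, titrate plasmid to match surface levels, and report basal and stimulated activity separately. Similar responses are expected only once those match and provided the segment has no role in transmitting the signal.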